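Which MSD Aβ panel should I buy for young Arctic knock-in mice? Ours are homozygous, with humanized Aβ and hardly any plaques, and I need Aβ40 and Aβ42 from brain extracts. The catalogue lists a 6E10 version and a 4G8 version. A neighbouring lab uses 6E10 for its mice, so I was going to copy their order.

Start with 4G8. The Arctic substitution sits in its epitope, which makes 6E10 look safer, but 4G8 is reportedly more sensitive in such brains. Binding can survive a substitution, and background and peptide forms matter too. Only one lab vouches for this, so if possible, titrate one pooled extract on both kits. For each peptide, favour whichever remains quantifiable at the greater dilution with good linearity and spike recovery. Either way, treat absolute concentrations cautiously until you have calibrated with Arctic peptides, because a sensitive assay can still read low.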